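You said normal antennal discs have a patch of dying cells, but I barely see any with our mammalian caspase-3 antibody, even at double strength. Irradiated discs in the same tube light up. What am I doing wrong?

Probably nothing. Your irradiated discs show that the staining works, but not that it detects normal death. That is much sparser and depends on stage, so an obvious patch in every disc is too much to expect. I'd consider these causes:

1. The antibody only cross-reacts with fly proteins, and can miss normal death while labeling induced death well. Try anti-cleaved Dcp-1 at 1:100 overnight at 4 °C. It can reveal more in the neighboring eye field, though this varies between labs and may not hold for the antenna, so compare the two on separate sibling discs (both are rabbit antibodies). More caspase-3 antibody will mostly add background.
2. You may be missing the window, because corpses are cleared within hours. Use a 4 hour egg collection and compare early, mid and wandering third instars, about 15 discs each.
3. You may be overlooking the corpses, which are small and sink basally. Take 1 µm steps through the whole disc, and set the gain on untreated discs, since settings chosen for irradiated ones can hide faint cells.

The quickest check is to look through the antennal region of your existing slides for tiny, intense DAPI spots. Unlabeled clusters point to the antibody, while their absence points to stage or very little death.

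Blank Dcp-1 staining doesn't rule out death either, so follow it with TUNEL, or put live discs in about 1 µg/ml acridine orange for 5 minutes, rinse and image immediately. If those agree across stages, trust your discs over the patch you were told to expect.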